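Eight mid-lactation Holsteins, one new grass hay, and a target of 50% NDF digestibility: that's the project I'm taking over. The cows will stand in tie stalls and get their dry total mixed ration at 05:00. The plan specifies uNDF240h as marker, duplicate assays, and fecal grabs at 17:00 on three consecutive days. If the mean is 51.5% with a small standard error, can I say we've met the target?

That standard error would describe agreement among observations all made at the same stage of the day. In anything with a daily rise and fall, those can agree beautifully and still miss the average, because they carry a common error.

For me the fluctuating thing is the marker in feces, probably because meals and cud chewing don't move digesta steadily. At 17:00 I'm twelve hours past feeding, where marker-rich samples inflate digestibility. The rough allowance is one to three points, and my margin is only 1.5. I might announce success for a ration that misses.

I can't just subtract something, since that allowance rests on few cows and isn't a correction factor. With one morning delivery of dry feed, marker and digestibility tend to be lowest at 0–4 hours and close to their peak at 12. I'll move the three collections to 13:00, as eight hours should be nearer the daily mean. If 17:00 has to stay, I'll pair it with a sample at the next 05:00 delivery and judge the target on their average.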